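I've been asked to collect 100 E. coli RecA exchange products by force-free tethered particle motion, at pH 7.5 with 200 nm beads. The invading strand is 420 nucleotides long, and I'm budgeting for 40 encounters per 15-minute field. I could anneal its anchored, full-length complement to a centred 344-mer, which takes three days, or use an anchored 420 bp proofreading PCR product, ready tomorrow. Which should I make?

Preparation time aside, these differ in whether the newcomer finds any free bases on arrival. A small, surface-bound helix that is closed at both ends tends to resist invasion. Exposed bases probably give the incoming strand a foothold, and may also ease twisting strain, though neither explanation is established.

The PCR product is the closed case. With it I'd be watching beads arrive and leave, and I might spend the days I saved troubleshooting perfectly good RecA. At pH 7.5 I should expect almost no exchange. Even pH 6.5 would give only about 5% stable tethers per encounter.

So I'll make the annealed version. It leaves 38 nucleotides at each end, both complementary to the invader, and should give 10–20%, against about 1% without RecA. I'll prepare the strands in separate PCRs, with nested primers for the 344-mer, and remove each unwanted, 5′-phosphorylated strand with lambda exonuclease. I'll gel-purify the strands and then the hybrid, so that bare anchors can't capture beads.

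Taking 15% efficiency, with about 65% of stable tethers moving like full duplex, I get 3.9 products per field. I'll book 26 fields and revise that after a pilot.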